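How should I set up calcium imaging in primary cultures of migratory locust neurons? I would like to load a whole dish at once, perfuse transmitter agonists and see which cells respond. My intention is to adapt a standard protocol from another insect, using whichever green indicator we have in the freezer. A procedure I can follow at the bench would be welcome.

Start with Cal-520 AM. Several common acetoxymethyl (AM) ester dyes yield little usable cytosolic signal in these cultures, so with a borrowed protocol a neuron can respond while its trace stays flat. The reason is unsettled: the cells might compartmentalize and expel the dye, take it up poorly or cleave the ester incompletely.

This procedure works for antennal lobe neurons from fifth instar Locusta migratoria kept in culture for at least seven days.

1. Wash the cells for 10 minutes in L15 medium containing 10 mM HEPES at pH 7.3.
2. Incubate them with 8 µM Cal-520 AM in the same medium for 90 minutes at 30 °C.
3. Record your agonist responses.
4. Close each recording with the ionophore calcimycin at 5 µM in calcium-containing medium. A clear rise shows that the dye reports calcium, though not that it resolves small transients. Without that rise, leave a flat trace uninterpreted.

The recommendation comes from successful use rather than a side-by-side ranking of dyes. If you want to use your freezer stock, or you have fresh cultures, adult or thoracic neurons, intact tissue or another locust species, do the following first.

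1. Prepare matched samples with your dye, with Cal-520 AM and with no dye.
2. Leave them for as long as a normal imaging session lasts.
3. Give each one vehicle, then a stimulus such as 10 µM carbachol, then calcimycin.
4. Pass a dye only if its fluorescence is diffuse and both responses clearly exceed the vehicle and unloaded controls.

That exposes a failing dye without telling you why it fails. If neither passes, go over loading, cell health, reagents and optics. If yours passes and shows about as many responding cells as Cal-520, keep it. Otherwise, once Cal-520 has passed, run your experiments with Cal-520.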